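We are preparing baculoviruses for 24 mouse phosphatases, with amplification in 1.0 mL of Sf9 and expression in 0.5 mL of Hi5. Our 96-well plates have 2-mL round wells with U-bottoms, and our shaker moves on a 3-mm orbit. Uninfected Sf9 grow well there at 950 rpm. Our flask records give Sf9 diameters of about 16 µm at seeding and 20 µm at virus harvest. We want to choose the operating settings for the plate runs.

Every titer or yield comes from cells that gravity pulls downward while swirling liquid lifts them. Stokes' law gives their sinking velocity as v = ΔρgD²/(18μ), where Δρ is their excess density, g is gravitational acceleration, D is cell diameter and μ is viscosity. Other things being equal, infection multiplies v by (20/16)², or about 1.6. Hi5 are also larger than healthy Sf9. Good growth at 950 rpm therefore validates neither amplification nor expression.

The swirl is driven by the acceleration a = (2πN/60)² × d/2, with N in rpm and orbit diameter d in meters. For d = 0.003, 950 rpm gives about 1.5 g and 1,200 rpm gives 2.4 g.

These equations explain why larger cells need more agitation, but the working value of 1,200 rpm is empirical and comes from one laboratory. Set it for every stage, including Sf9 amplification. Then confirm it on Hi5 and swollen Sf9 at working volume. Immediately after stopping, there should be no sediment, and resuspension should not raise the count in the upper liquid.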